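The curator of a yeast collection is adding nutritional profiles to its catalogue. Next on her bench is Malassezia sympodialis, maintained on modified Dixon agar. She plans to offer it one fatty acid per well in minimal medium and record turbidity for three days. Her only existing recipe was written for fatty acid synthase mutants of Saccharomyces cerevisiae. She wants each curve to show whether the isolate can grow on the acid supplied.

Start from what produces a reading:

Observed OD = supplement background + inoculum + growth on carried-over lipid + growth on carrier + growth on the test acid.

To isolate the last term, subtract a matching cell-free blank and the blank-corrected starting value. Remove carry-over by suspending cells in water and starving them without lipid or detergent for three days at 33°C. Confirm survival in Dixon medium. Exclude Tween, which is itself food.

The remaining term is informative only if the carrier permits growth, and this condition matters most. Brij-58 meets it for Saccharomyces mutants. For starved M. furfur and M. pachydermatis, however, the term is zero even with 1 mM oleic or palmitic acid. No subtraction repairs that, and weak growth of unstarved cells may be only carry-over.

The carrier must therefore allow growth with an acid and give none alone. Tergitol NP-40 at 1% does both, so dilute 5–10 mM acid in 10% Tergitol tenfold.

This is established for just one strain of each of those species. Before profiling M. sympodialis, compare both carriers with and without palmitic acid.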